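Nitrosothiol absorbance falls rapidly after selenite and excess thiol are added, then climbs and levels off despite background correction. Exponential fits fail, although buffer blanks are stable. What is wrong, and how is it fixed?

The fall is nitrosothiol decomposition, which may well be complete, and the climb most likely comes from secondary products. Excess thiol reduces selenite to intermediates that destroy the nitrosothiol, then to broadly absorbing material, possibly colloidal selenium. Buffer blanks cannot reproduce this, and subtracting a single reference wavelength fails because the interference is stronger in the UV.

1. Confirm it by scanning from 300 to 700 nm every 30 seconds, alongside selenite plus thiol alone. Look for loss of the 335 nm band, then a broad sloping signal or an orange tint. A red pellet and lower absorbance after 15 minutes at 16,000 g point to colloid, although fine particles may stay suspended.

2. Fit only the falling phase to an exponential with an offset, or use initial rates. Calculate the fraction decomposed as (start minus minimum)/start, since the plateau can make a finished reaction look half finished. This is a lower bound, as the phases may overlap. Subtracting the selenite and thiol control is unreliable, because nitrosothiol may change how the products develop.

3. Lower the selenite, trying 0.5, 1 and 3 µM, and reduce the thiol excess if your design allows, though too little leaves decomposition incomplete. Record uncorrected absorbance at 480 or 650 nm alongside 335 nm to flag product growth.

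If a distinct band returns near 335 nm without a sloping baseline, released NO may instead be reacting with oxygen and nitrosating the spare thiol. Deoxygenated solutions in a sealed cuvette should suppress that.

If you need the exact extent at these concentrations, quench timed aliquots with N-ethylmaleimide in excess over thiol, remove particles by ultrafiltration and measure the nitrosothiol promptly by HPLC.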